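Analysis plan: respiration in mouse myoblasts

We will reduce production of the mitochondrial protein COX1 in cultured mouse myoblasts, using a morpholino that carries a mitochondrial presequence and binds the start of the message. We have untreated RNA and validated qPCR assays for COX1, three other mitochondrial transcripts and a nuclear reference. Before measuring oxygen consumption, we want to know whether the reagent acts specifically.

A selective fall in COX1 mRNA will not count against specificity. Although morpholinos do not cleave RNA, blocking COX1 translation this way can deplete the message quickly and substantially in human cells. That evidence rests on hybridization counting in one cell line, so we will establish the mouse response ourselves.

1. We will target roughly the first 40 nucleotides of the mouse message, titrating from about 2 µM conjugate with an endosomal delivery reagent.
2. We will confirm silencing by labeling new mitochondrial proteins under emetine. Synthesis should drop within about three hours, whereas total protein takes days.
3. We will collect RNA at 4, 8, 24, 48 and 72 hours. Specificity will be judged within 48 hours, because other transcripts may dip later.
4. We will calculate fold change as 2^(−ΔΔCt), where ΔCt is target Ct minus reference Ct, and ΔΔCt is treated minus control ΔCt. Selective loss must appear against both the nuclear and the mitochondrial references, with stable mitochondrial DNA copy number.
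5. We will include a morpholino binding around 200 nucleotides in and verify that it spares synthesis. It should also spare the RNA. Unlike a scrambled control, it separates binding from blocking.
6. We will give thiamphenicol alone and with the blocker, measuring synthesis and RNA. Loss with the drug but not the internal morpholino would suggest that abundance depends on translation. However, ribosome inhibitors lower, raise or spare this mRNA in different labs, for unknown reasons, so a negative result will not establish an artifact.
7. Any ribosome-bound RNA will be sampled early, and its fold change will be divided by that of input RNA.

Unchanged RNA will not mean failed silencing, since responses vary among transcripts. Isolated mitochondria cannot substitute for cells, because silencing leaves their mRNA levels unchanged. We will not claim degradation without measuring half-life.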